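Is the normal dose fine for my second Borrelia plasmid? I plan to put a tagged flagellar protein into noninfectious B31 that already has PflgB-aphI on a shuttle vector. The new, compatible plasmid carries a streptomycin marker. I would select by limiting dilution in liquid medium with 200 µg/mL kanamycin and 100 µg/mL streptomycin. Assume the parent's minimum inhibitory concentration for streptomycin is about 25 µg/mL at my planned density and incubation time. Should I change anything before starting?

Your doses are fine. The combination that calls for extra care is this kind of parent with gentamicin as the second drug. Noninfectious B31 with plasmid-borne PflgB-aphI grows in sparse liquid culture at the standard 40 µg/mL gentamicin, most likely owing to the cassette, and it takes about 80 to stop it. Someone adding a gentamicin marker should titrate the parent first and, if it grows at 40, try an inhibitory dose of 80 or more. Otherwise they could mistake untransformed cells for clones.

You are selecting with streptomycin, however, and the figure you give already answers the relevant question. A parent stopped by about 25 µg/mL under your conditions will be facing four times that amount. How much gentamicin it tolerates has no bearing on wells that contain none.

Carry a no-DNA sample through the same recovery and dilution, and confirm your candidates by PCR, as you would for any transformation. Go ahead with 100 µg/mL streptomycin and 200 µg/mL kanamycin.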